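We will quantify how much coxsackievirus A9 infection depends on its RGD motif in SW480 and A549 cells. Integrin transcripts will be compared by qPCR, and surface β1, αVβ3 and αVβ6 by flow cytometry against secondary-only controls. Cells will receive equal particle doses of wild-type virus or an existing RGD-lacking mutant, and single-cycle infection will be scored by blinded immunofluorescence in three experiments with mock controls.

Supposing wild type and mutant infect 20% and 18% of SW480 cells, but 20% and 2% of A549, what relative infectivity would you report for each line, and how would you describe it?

Dividing mutant by wild-type infection gives 18/20 for SW480 and 2/20 for A549. Correcting for multiple hits barely changes these ratios, giving about 0.89 and 0.09, so saturation is not hiding a defect.

One failure that mock wells and integrin profiles would miss is a poor mutant stock, since equal particles need not mean equal viable particles. However, a general tenfold defect would also appear in SW480. Explaining the pattern that way would require an almost exactly offsetting advantage in those cells, which is unlikely.

A second possibility is that the mutant acquired another attachment route during propagation, masking RGD dependence in SW480. Sequencing the stock's capsid region would address this, but nothing here suggests it, and wild type infecting both lines equally while only one loses susceptibility to the mutant is most simply explained by different receptor use.

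The mutant's relative infectivity should be reported as about 90% in SW480 and 10% in A549. Infection of SW480 is largely RGD-independent, with 18% versus 20% not establishing any real reduction. Infection of A549 is strongly RGD-dependent, falling tenfold with a small independent remainder. The integrin profiles can suggest the responsible receptor, but assigning it would require blocking or knockdown.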